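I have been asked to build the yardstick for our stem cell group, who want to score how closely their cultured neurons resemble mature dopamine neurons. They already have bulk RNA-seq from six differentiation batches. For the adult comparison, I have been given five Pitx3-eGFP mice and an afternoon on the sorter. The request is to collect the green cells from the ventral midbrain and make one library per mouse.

A library like this averages whichever cells express the reporter and survive isolation. Pitx3 also marks neurons low in dopamine transporter (Dat), about half of them non-dopaminergic. They are around a tenth of labelled cells in tissue but can exceed half after sorting, possibly because long-projecting neurons die more readily. Against that yardstick, a culture containing glutamatergic or GABAergic neurons could score undeservedly well.

So I need different mice, carrying a Dat-Cre-driven red reporter as well. I will collect live, nucleated singlets showing both colours and check an aliquot cell by cell for Th, Slc18a2 and Slc6a3. The stem cell group must know that this benchmark covers classical dopamine neurons and omits Th-positive, Dat-low subtypes.

I also need age-matched sections, midline included, to count reporter, TH and Slc6a3 overlap. From each group's sorted fraction s and tissue fraction t, I get relative recovery as [s/(1−s)]/[t/(1−t)]. Evidence for the size of the skew is limited, so I will rely on my own counts and quote abundances only from sections.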